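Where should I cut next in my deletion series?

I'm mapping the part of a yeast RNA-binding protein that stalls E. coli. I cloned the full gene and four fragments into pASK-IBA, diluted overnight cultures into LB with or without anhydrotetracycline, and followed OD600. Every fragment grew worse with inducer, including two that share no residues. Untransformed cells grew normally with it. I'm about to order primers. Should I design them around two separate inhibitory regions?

Best answer: Hold the primer order. All your fragments share a backbone and an induction time, and that combination could explain the pattern. Freshly diluted cells carrying this kind of vector can be slowed by anhydrotetracycline with no insert at all, while untransformed cells grow normally. The reason is unknown.

Simply adding an empty vector to your present design would expose the problem, but its poor growth could then obscure the fragment that matters. You need to move the induction as well.

Grow every construct and the empty backbone, in biological triplicate, from OD600 0.05 to 0.5. Split them there into 0.2 µg/mL inducer and solvent. After two hours, calculate log2(induced OD / solvent OD). Because the halves started together, this is their difference in doublings.

Check the backbone first, since 0.5 is not proven for every host. Its curves should coincide, and if they separate, try less inducer or a later addition. Then subdivide the fragments that score below the backbone. Before calling any other fragment inactive, confirm that it is expressed.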